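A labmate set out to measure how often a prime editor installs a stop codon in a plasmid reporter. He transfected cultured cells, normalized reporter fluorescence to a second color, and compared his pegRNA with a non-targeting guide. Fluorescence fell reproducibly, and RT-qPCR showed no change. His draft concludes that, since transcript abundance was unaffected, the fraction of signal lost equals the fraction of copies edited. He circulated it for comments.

The conclusion does not follow from the RNA result. For reasons still unknown, a targeted nickase can depress reporter protein without editing the gene or depleting its transcript. His comparison counts any such loss as editing, because the control guide leaves the reporter untargeted. The second color cannot be assumed to cancel it. For now, the draft should say that protein fell and that editing is unmeasured and probably lower.

A revision needs three matched transfections: editor with non-targeting guide (N), editor with pegRNA (P), and reverse-transcriptase-free H840A nickase with the identical pegRNA and any accompanying nicking guide (K). He should harvest protein and DNA together after roughly two days. From the normalized signals, he can report total loss, 1 − P/N, beside background, 1 − K/N.

The efficiency claim must rest on deep amplicon sequencing, dividing exact intended edits by all aligned reads and listing indels apart. The extra work matters because, when editing is low, a background of similar size can nearly double the apparent efficiency.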